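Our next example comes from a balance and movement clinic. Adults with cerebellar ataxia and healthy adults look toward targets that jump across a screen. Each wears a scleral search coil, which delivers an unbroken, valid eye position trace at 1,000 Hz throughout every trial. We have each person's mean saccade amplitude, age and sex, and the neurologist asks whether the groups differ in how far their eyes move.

A rushed comparison can mistake missing samples for smaller eye movements. That happens when a tracker drops out more in one group and cuts its saccades short. In that case you add percent invalid samples as a continuous covariate, even when the illness causes the dropouts.

Now look at what these coils delivered. Every trace is complete, so nothing was cut short and there is no loss to adjust for. Go ahead and fit `amplitude ~ group + age + sex`, with one row per person, and report the group coefficient with its confidence interval.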